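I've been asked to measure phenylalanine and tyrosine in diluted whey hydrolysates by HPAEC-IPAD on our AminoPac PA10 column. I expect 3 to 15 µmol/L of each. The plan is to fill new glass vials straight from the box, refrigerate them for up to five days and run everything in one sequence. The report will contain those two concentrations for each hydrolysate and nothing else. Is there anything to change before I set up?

Dilute samples waiting in new glass make me think of the false arginine peak. With at least one supplier's vials on this column, unwashed glass gives a signal even in pure water, and it grows to the equivalent of a couple of µmol/L over a refrigerated week. It gets counted as arginine because arginine is barely retained and comes out in the same early position. If I needed arginine at these levels, I would use polypropylene and check fresh and stored water blanks.

But I am reporting only phenylalanine and tyrosine. Both are strongly retained and elute much later, so that early peak falls outside their integration windows. Nor am I expressing them as a share of total amino acids, which would bring the arginine area into the calculation.

The usual procedure therefore fits. I'll run mixed standards covering the expected range, include my normal blank and check standard, and read each peak against its own calibration line. I'll use the glass vials as they come and go ahead.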